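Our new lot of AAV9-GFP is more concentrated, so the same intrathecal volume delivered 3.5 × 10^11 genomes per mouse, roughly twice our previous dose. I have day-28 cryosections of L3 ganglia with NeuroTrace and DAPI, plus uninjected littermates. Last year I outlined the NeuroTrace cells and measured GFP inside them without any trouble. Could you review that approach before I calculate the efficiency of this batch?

With both lot and dose changed, last year's success may not carry over. NeuroTrace can disappear from intensely expressing neurons, possibly because overexpression disturbs their protein synthesis machinery. You would then omit successfully transduced cells.

Make your usual outlines blind, requiring a visible nucleus, and call the total N. Set one positivity threshold using littermate sections processed identically, and call the outlined positives P. Now go through the unsaturated green images for positive, neuron-shaped, neuron-sized cells you skipped, confirming each nucleus with DAPI. These are A. Keep questionable cells separate. Give each mouse's efficiency as 100 × (P + A)/(N + A), together with 100 × P/N. Nobody can promise a large difference, and the adjustment still awaits validation.

Then check whether this batch harmed the ganglia. Note dense nests of small nuclei, which may be satellite cells replacing dead neurons, and score adjoining H&E sections blind for increased mononuclear cells and nodules. Lesions mean your efficiency covers survivors only. Clean histology and almost no skipped cells would justify your old routine.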